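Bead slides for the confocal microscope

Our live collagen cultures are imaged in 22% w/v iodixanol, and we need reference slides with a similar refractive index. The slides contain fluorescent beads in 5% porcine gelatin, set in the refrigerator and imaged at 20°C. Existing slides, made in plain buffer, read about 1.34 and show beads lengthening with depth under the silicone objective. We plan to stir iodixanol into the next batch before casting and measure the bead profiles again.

Beads lengthen with depth because an index mismatch between sample and immersion fluid causes spherical aberration. Iodixanol reduces that mismatch. Premixing it causes trouble when native collagen I must assemble into fibrils at 37°C, where 3% can prevent setting. These slides use gelatin, which sets on cooling without that assembly step, so premix as planned.

1. Dissolve the gelatin in warm buffer, leaving room for the iodixanol stock so that the final gelatin concentration is 5%.
2. Stir in iodixanol to about 17% w/v. Each percent adds roughly 0.0016 to the index, and the gelatin already contributes some.
3. Check by refractometry and adjust toward 1.37, because the calculation is only an estimate.
4. Add beads, cast and seal the slides, since evaporation would raise the index.
5. Refrigerate until firm, then confirm by tilting at 20°C, because loose beads would blur the measurement. No soak is needed, as the iodixanol is already evenly distributed.
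6. Record bead profiles at several depths to measure the remaining aberration.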